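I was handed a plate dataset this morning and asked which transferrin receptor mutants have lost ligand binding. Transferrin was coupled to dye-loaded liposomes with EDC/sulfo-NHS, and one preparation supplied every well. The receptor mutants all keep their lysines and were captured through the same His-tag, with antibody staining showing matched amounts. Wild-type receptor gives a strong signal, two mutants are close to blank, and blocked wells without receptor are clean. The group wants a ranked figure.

My first thought is whether the coupling could have produced those low readings. That worry applies when different variants are each coupled to liposomes through their amines. A few substitutions may then change the amount attached or bury the binding face, even if every lysine is retained, and a functional protein can look dead.

Here, though, only transferrin met the EDC, and all wells received the same preparation. Whatever its loading and mixture of orientations, they are common to the whole plate. The wild-type wells show that the conjugate works. The mutations are in the receptors, which share a capture tag and are present at similar levels. I have no reason to retag transferrin or remake the liposomes.

I will subtract the receptor-free background, divide each mutant's mean by the corrected wild-type mean, and plot the ranking with the replicate spread. I will describe the two low mutants as having strongly reduced binding in this assay. The axis will read "relative liposome binding," since these multivalent particles report avidity.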